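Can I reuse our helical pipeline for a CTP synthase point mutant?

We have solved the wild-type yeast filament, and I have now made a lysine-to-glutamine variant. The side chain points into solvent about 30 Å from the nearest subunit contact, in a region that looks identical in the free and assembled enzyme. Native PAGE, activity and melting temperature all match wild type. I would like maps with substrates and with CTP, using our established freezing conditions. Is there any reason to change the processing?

Reusing the pipeline is the sensible choice.

I would answer differently if the substitution touched an assembly interface, which includes residues that support backbone contacts or reorient as the filament forms. Such variants can keep normal gels and activity while appearing on grids mainly as free building blocks, provided those blocks can catalyze alone. Reduced thermal stability strengthens that warning, and the right response is to begin with single-particle blob picking.

Your lysine is 30 Å from any contact and its surroundings stay put during assembly, so there is no altered interface to plan around. The unchanged melting temperature fits that picture. I would proceed as follows.

1. Confirm that the protein stays soluble with substrates and, separately, with CTP.

2. Freeze each condition at the concentration and in the buffer that worked for wild type.

3. Look through the screening micrographs as you normally would, choosing areas with thin ice and well-separated filaments.

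4. Run the filament tracer with your established diameter, and extract overlapping segments with the same box and spacing as before.

5. Calculate reference-free 2D classes, and discard contamination, crossings and poorly aligned segments.

6. Refine each ligand condition separately, starting from a low-pass-filtered reference. Let the rise and twist refine, because ligands can change filament geometry.

7. Compare each map with wild type in the corresponding state, where you have it. Weak density at the substituted side chain would be unsurprising, since exposed side chains are often mobile.

Distance from an interface is no absolute guarantee of normal behavior, but step 3 will reveal a surprise before you commit to a long collection. Nothing you describe calls for building a separate workflow for unassembled enzyme.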